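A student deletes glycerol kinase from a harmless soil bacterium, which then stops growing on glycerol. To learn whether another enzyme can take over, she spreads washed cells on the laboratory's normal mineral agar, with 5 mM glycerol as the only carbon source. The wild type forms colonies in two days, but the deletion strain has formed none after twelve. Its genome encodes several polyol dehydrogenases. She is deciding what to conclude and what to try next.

**1. Do the plates show that bypass mutations are very rare?**

No. A borrowed enzyme may handle glycerol so poorly that mutants arise but cannot form colonies at 5 mM.

**2. What should she change first?**

She should raise the glycerol before plating more cells, trying 5, 25 and 100 mM and onward to the wild type's tolerance limit, with equal inocula and incubation times.

**3. What if every plate stays blank?**

She should report no suppressors at those concentrations. More glycerol is unlikely to help if another step is limiting or no enzyme can do the job.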